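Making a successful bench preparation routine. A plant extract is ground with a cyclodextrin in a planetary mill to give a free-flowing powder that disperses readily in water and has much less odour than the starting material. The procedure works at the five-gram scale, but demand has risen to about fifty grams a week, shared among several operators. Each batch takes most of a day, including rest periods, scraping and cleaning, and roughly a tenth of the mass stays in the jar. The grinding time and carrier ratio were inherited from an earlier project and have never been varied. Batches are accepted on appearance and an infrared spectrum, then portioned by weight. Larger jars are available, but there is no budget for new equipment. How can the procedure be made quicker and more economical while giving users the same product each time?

Make one weekly 50 g batch in the larger jars and grind only as long as necessary. That means one cleanup and usually proportionally less loss.

- Start with roughly a third each of balls, powder and free space, within the mill's load limit. Sample at 10, 20, 40 and 60 minutes, and adopt the earliest time at which dispersion and odour match your current product.
- Assay those samples and your current product against an unmilled blend. Impact heating can degrade fragile constituents despite rests, so less odour could mean loss. If content falls, lower the speed or knead instead.
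- Then try 25% and 50% less carrier at small scale, watching odour and stickiness.
- Accept batches on marker content by HPLC or GC, moisture and a timed dispersion test, since infrared mostly sees the cyclodextrin. Portion by assayed content.

If the powder cakes, dry the carrier and lengthen the cooling breaks, or use two 25 g loads. Confirm three batches across operators, then fix the written procedure.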